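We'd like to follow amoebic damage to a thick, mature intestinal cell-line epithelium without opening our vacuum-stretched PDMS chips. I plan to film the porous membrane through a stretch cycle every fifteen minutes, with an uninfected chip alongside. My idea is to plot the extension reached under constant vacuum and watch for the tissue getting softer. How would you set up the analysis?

Analyse the return instead. Such tissue barely affects extension, but it adds about half to recoil time, and that extra delay dwindles as amoebae damage it. Vent abruptly, track the pores, and regress ln(strain relative to rest) on time; τc is −1/slope.

The effect isn't uniform across labs, so first confirm on spare chips, with pneumatics fixed, that trypsin removal shortens τc beyond scatter and sham flushing doesn't. Then compare τc with permeability over graded damage. If both checks succeed, follow τc against each chip's final cell-free baseline. Otherwise, follow permeability.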